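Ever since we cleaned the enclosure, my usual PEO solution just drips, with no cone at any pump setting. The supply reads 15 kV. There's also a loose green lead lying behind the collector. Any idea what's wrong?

That green lead is very likely the collector's ground, knocked off during cleaning. An ungrounded collector charges up and weakens the field at the needle, so the solution drips even though the supply reads 15 kV. It can also hold enough charge to shock you, so stop the run before touching anything.

Switch off and unplug the supply, wait for the voltage to decay, and discharge both needle and collector with a grounding stick. Then trace the lead. If it runs to the supply's ground terminal and belongs on the collector, reattach it to bare metal. It could instead be the enclosure's safety earth, so ask whoever looks after the rig if it is unclear or damaged.

With the power still off, use a multimeter to check from the collecting surface to ground. You want about an ohm or less, or somewhat more through a drum's brush contact.

If the ground is sound and it still drips, check these in order, discharging each time:

- The high voltage lead may be off the needle or gripping its plastic hub. The display doesn't tell you what reaches the tip, so check continuity and clip it onto the metal.
- The door interlock may not be closing, and some supplies show the setpoint with the output disabled. Reseat the panels and look for the output indicator.
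- Moisture or cleaner residue may be leaking charge, often with hissing or unusually high current. Wipe the insulators with deionized water, then isopropanol, and let them dry and air out fully.
- The collector may have been moved or covered with something insulating. Restore your usual gap and fit fresh foil.

Restart at your normal settings with a clean needle, remembering to reset the pump, and you should see a cone within a minute or so. If the droplet doesn't even stretch when the voltage comes on, have the supply and cable tested with a high voltage probe before remaking any PEO.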